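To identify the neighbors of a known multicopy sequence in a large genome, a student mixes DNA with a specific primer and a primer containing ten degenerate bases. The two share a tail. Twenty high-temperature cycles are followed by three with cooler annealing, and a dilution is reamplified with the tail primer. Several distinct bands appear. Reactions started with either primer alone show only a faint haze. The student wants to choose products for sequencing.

Question 1: What are the bands most likely to be?

They are probably junctions between the known sequence and its neighbors. Tallying possible binding sites would favor products made by the degenerate primer at both ends, but that primer works inefficiently. If its priming probability is p, junctions scale with p and background with the much smaller p². The controls support this reading, so nesting is unnecessary.

Question 2: Would ten cool cycles be a good way to obtain more bands?

No. Extra cycles give unrelated DNA repeated chances to acquire both tails and then multiply. The student should use one to three and never exceed five. This number is also the first thing to reduce if the degenerate primer alone starts producing bands.

Question 3: How should the interpretation be confirmed?

The student should clone the products, since a tail primer would read from both ends at once. Each sequence should extend past the specific primer through known DNA and into a flank. This check matters because the mechanism is inferred and has been little tested across genomes.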